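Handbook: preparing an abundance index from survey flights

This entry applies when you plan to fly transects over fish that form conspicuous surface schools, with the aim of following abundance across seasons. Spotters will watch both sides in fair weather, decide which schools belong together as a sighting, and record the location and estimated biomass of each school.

1. Before fitting any detection function, sum schools and biomass in equal-width distance bands, using individual school locations. These sums are unaffected by how spotters group schools.
2. Plot them beside sighting counts and schools per sighting, and bootstrap transects for intervals. In juvenile southern bluefin surveys, sightings become sparser and larger away from the aircraft while the sums barely change, so correcting from sightings alone can inflate biomass.
3. Where the intervals exclude a decline that matters, try a strip transect first, treating every sighting in that range as equally detectable. Spotters may be separating near clusters and combining far ones, but the choice rests on the sums either way. Where the sums fall, narrow the strip or model detection.
4. Count a whole sighting if any of its schools is inside, and track the biomass this admits from outside, since a changing share distorts comparisons.
5. Repeat at half the width, to see whether the trend depends on your cutoff.
6. Level sums do not reveal the fraction of fish seen, so when the trends agree, file the strip series as a relative index.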